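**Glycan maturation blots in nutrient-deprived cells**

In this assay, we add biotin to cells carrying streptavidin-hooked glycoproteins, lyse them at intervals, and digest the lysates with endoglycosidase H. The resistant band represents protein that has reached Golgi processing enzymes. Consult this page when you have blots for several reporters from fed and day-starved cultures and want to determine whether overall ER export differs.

1. **Treat all hooked reporters as one test.** Resistance appears only after biotin uptake and unhooking, so slower release could delay every blot.

2. **Blot a glycosylated cargo with another trigger.** Mutant FKBP aggregates, dissolved with 50 µM SLF ligand, avoid the shared biotin step.

3. **Measure an endogenous cargo without any trigger.** Film knock-in SNAP-ERGIC-53 every few seconds and compare the initial brightening of new peripheral puncta. It recycles, so it is a proxy, but it needs neither release nor glycan processing.

4. **Compare 0, 2 and 24 hours of starvation throughout.** The short treatment checks sensitivity, while the long one may reveal recovery that hooked reporters miss. Add triggers in matching medium to avoid refeeding.

5. **Quantify assays separately to expose disagreement.** Plot resistant/(resistant + sensitive) signal and read the time to half-plateau. Use three independent experiments to obtain starved-to-fed ratios with confidence intervals.

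6. **Call slowing general only when both triggers and the endogenous cargo show it.** Delays limited to hooked reporters could reflect their release or their individual sorting.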